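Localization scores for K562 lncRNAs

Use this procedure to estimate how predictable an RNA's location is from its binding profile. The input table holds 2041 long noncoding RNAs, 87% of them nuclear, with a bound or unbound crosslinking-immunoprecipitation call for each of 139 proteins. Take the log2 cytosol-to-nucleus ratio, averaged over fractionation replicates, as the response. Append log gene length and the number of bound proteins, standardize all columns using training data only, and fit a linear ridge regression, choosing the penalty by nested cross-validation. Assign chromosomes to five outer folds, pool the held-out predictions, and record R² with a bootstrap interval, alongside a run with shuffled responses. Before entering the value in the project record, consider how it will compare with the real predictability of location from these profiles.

Let's ride along with one lncRNA. It is transcribed, picks up proteins, and either lingers in the nucleus or leaves. In one dish, ultraviolet light fixes its contacts. In another, its counterpart sits through lysis and spins, during which it might leak or degrade. Is it still where it lived? Usually it is, given cold, prompt fractionation, particularly if it is attached to chromatin. Averaging replicates reduces random error, and what remains limits any model of the measured ratio. Having 87% nuclear RNAs is no obstacle, since we fit the continuous ratio and retain the variation among them.

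Now suppose our RNA stays nuclear only when two particular proteins bind together. Would ridge miss that? It would miss the purely interactive part, but each protein would still receive credit for its average effect. For us to understate predictability badly, interactions would have to be strong, common and poorly approximated by those averages. We have 2041 RNAs, nearly ten thousand possible pairs, and noisy, correlated calls that merge contacts from different molecules and moments. A flexible model would probably gain little, roughly a few hundredths of R².

Meanwhile, scaling and tuning stay inside the training data, and chromosome folds keep overlapping loci together, so we have no evident source of inflation.

We can record the pooled R² and its interval as a fair, perhaps slightly conservative, estimate of how well these profiles, together with length and protein count, predict measured location. The shuffled run should land near or just below zero.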